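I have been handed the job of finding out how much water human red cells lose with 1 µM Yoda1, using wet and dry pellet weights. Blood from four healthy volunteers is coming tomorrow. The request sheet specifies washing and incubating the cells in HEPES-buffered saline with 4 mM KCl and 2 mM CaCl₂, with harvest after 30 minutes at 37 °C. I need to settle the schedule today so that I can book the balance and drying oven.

I should keep the 30-minute harvest and book the equipment as requested. The only thing that gave me pause was remembering how slowly this dose works in RPMI with Albumax. There, water loss takes around 6 hours to become measurable, probably owing to the low calcium, and I would be arranging late and next-day harvests. But the sheet puts these cells in saline with 2 mM calcium throughout. Under those conditions, half an hour is enough for dehydration.

I will split each volunteer's cells between Yoda1 and an equal volume of vehicle, staggering the additions so that every tube gets the same exposure. Then I will spin the cells down in preweighed tubes, remove the supernatant, weigh the wet pellets and dry them to constant mass.

Water content is (wet mass − dry mass)/dry mass. I need to correct for trapped buffer, which would otherwise count as cell water, and spin all the tubes identically. I will report treated minus vehicle for each volunteer, with the mean and spread. One morning at the bench, followed by oven time, should cover it.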